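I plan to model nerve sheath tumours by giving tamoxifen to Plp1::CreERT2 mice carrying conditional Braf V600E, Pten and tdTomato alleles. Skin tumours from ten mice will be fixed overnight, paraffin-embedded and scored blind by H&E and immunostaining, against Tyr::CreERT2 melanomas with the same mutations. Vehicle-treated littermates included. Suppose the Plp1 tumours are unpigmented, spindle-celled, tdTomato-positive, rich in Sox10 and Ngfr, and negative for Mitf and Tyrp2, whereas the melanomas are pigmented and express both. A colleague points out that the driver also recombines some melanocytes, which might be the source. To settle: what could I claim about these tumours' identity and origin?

I could claim that these are tumours with a Schwann cell-like, nerve sheath phenotype, distinct from the melanomas, and that they most likely arise from Plp1-expressing peripheral glia.

The identity rests on the whole pattern. Sox10 is shared by glia and melanocytes, so it establishes neural crest character without separating the two. Spindle morphology and abundant Ngfr, together with the absence of pigment, Mitf and Tyrp2, fit the Schwann lineage. The melanomas stain for both melanocytic markers, which shows that those antibodies work in tissue processed this way and that the negatives are meaningful. The tdTomato signal confirms that the tumours descend from recombined cells, and tumour-free vehicle littermates would confirm dependence on tamoxifen.

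My colleague is right that the driver reaches some melanocytes, and tdTomato would mark those too. Melanomas can also lose pigment and Mitf and gain Ngfr. But for that to explain the result, the melanocytes recombined by Plp1::CreERT2 would have to abandon their programme consistently across tumours from ten mice, while melanocytes recombined by Tyr::CreERT2 retained it despite carrying the same mutations. The comparison group already shows what Braf activation and Pten loss do in melanocytes: they produce pigmented, Mitf-positive, Tyrp2-positive tumours. If stray melanocyte recombination were the main source, I would expect tumours like those, or at least mixed ones, in the Plp1 mice. An unusual melanocyte subset is not formally excluded, but nothing here points to one, whereas glia are the driver's main target in skin and match the phenotype directly.

The write-up can therefore say that Braf V600E expression and Pten loss in Plp1-expressing cells produce cutaneous nerve sheath-type tumours of probable Schwann lineage origin, which differ in morphology and markers from melanomas driven by the same mutations.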